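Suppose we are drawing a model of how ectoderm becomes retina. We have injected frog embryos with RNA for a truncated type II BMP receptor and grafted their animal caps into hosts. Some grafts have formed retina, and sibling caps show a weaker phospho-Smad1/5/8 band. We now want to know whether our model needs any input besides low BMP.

Before you draw that single arrow, ask what else the receptor turned off. It can shut down most Activin/Nodal signaling through Smad2 while BMP is still partly active, probably because the pathways share components. Blocking the pair pushes caps toward retina, so your second input may be hidden inside your first.

Work downward from 500 pg per cell in twofold steps, and include a zero. At stage 15, measure phospho-Smad1/5/8 and phospho-Smad2, checking that total Smads are unchanged. Divide each band by its loading control, then by that same ratio in control caps. Your ceiling is the last dose that leaves Smad2 in the normal range. Graft at that dose, with and without 100 µM SB431542, alongside untreated and drug-only caps. If every effective dose lowers Smad2, this reagent cannot justify one arrow.

Findings differ among labs, so test this yourselves. And don't export the model unchecked. Prolonged double blockade can repress eye-field genes in adherent human embryonic stem cells, so in other systems, try making retina both with and without Activin/Nodal inhibition.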